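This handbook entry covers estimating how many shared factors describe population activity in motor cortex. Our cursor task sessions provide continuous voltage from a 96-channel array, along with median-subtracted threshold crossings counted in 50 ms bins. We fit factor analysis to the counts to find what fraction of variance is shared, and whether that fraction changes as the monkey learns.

1. Measure pairwise coincidences within ±0.5 ms against chance, which is the partner's rate times 1 ms. Background that escapes median subtraction can cause joint crossings with normal waveforms, and factor analysis will report them as shared neural variance.
2. If the excess is widespread, return to the voltage, because the correction must precede detection. High-pass at 300 Hz, remove dead channels and subtract the median to obtain X.
3. Factor the channel covariance as EΛEᵀ and set W = E(Λ + εI)^(−1/2)Eᵀ. This whitens the channels, with a small ε protecting against near-zero eigenvalues.
4. Find events beyond 3σ in WX and refit W from X without them. Otherwise, spikes contaminate the background estimate.
5. Apply the new W to all of X and detect troughs, initially at −6σ. Drop those beyond 20σ as artifacts, and keep the lower of two within 0.2 ms to avoid double counting.
6. Confirm that coincidences approach chance before fitting factors, since support for this procedure is still slim. If rates drop, match them in comparisons, because lost spikes also weaken correlations.
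7. Where only spike times survive, report any excess and label shared variance as possibly inflated.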